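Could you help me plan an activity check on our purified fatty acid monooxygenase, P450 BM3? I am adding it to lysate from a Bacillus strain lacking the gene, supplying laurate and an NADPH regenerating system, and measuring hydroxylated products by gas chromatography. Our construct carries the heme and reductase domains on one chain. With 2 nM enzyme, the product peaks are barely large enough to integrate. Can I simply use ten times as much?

Yes, go ahead. Extra oxygenase can depress the rate when it depends on the lysate for separate partner proteins, which a surplus probably ties up. Your enzyme carries its own reductase and needs no such partners, so that concern does not apply.

Run 10, 20 and 40 nM alongside lysate with no added enzyme. Keep laurate, NADPH and oxygen plentiful, and sample while product still accumulates linearly. Subtract the background rate, confirm that the remainder scales with dose, and divide by the amount of enzyme to obtain its specific activity.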